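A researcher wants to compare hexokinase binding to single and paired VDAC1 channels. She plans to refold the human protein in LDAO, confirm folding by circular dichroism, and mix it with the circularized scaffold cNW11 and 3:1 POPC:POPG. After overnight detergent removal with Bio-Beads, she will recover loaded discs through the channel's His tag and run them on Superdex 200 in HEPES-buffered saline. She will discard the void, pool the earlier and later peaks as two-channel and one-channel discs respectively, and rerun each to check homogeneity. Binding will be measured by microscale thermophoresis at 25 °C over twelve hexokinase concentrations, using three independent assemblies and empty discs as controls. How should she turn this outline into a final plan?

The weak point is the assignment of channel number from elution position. Would a second channel actually make the particle bigger? A closed scaffold caps the perimeter but leaves the shape free to change, and VDAC1 adds little bulk outside the membrane. A hollow barrel about 5 nm wide displaces roughly 65 lipids, or 45 kDa, while contributing only 31 kDa. Two side by side would also span the roughly 9 nm bilayer, so they could form a compact, lipid-poor oval. Paired channels might therefore elute later, and her labels risk being reversed.

Geometry cannot prove that order, and neither rerunning a peak nor measuring its total mass would settle it. She should keep both peaks separate, name them only by position, and count barrels in cryo-EM class averages from each. For every assembly, she should cross-check on a gel calibrated with both purified proteins, taking copies per disc as twice the molar ratio of channel to scaffold. Thermophoresis can then proceed as outlined, with the pools labelled by measured occupancy.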